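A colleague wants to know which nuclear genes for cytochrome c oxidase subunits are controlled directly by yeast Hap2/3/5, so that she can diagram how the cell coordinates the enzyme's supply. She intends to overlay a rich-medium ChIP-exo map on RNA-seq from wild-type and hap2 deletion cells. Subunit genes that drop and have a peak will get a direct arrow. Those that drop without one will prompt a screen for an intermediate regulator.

The direct arrows are sound wherever the peak covers a CCAAT motif, but the screen could chase a regulator that doesn't exist. In rich medium, ChIP-exo can omit roughly a third of occupied Hap2/3/5 sites. Genes next to these depend on the complex about as often as genes next to sites that both ChIP and footprinting detect.

She should first list independently established Hap targets and count how many her map recovers. The higher that fraction, the more an empty promoter means. Next she should look up the missing targets, along with her responsive subunit genes, in another high-quality ChIP dataset. This inexpensive step can recover most misses, although a site absent from both may still be bound.

Any Hap-dependent subunit gene with a proximal motif and still no peak deserves a dashed arrow, since it is unclear how reliably a motif alone predicts occupancy. If known targets also remain missing, she should test those motifs by UV damage footprinting or mutation. The screen should wait until these checks are done.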